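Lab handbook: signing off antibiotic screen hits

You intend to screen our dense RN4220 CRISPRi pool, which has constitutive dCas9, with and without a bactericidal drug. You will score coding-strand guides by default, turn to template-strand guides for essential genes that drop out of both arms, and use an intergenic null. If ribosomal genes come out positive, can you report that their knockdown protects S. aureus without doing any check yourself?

The scoring is sound, but a claim of protection needs your own colony counts.

1. Confirm that each switched gene's coding-strand guides are under 10 reads at both endpoints. Label its template-strand score as a partial knockdown, because these guides repress only mildly.
2. Compare the gain with the guide's cost without drug. Slow growers may look enriched when the treated pool doubles less. Protection tied to slow growth could give the same pattern, so the pool alone won't decide it.
3. Make one or two strains carrying the positive guides, plus a non-targeting control. Testing them individually removes competition within the pool.
4. Use the antibiotic from your screen. Real protection occurs, as mild rplB knockdown improves survival in daptomycin, but the direction varies with gene and drug.
5. Count colonies from every strain with and without antibiotic, and compare treated-to-untreated ratios. The drug-free counts show what the knockdown does by itself.
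6. Report protection where the knockdown survives better than the control. Otherwise, report only a shift in pooled relative fitness.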